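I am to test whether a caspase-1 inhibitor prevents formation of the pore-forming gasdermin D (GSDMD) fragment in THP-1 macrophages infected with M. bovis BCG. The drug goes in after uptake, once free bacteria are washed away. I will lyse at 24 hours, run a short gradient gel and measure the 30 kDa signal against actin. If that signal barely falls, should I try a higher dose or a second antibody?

The obvious worry is that the drug alters phagocytosis, but uptake will be over before it arrives.

What bothers me more is that a position is serving as a name. Related molecules can travel almost together, and their combined signal gets credited to the one we expected. This happens when the protein LC3B is attached to lipid in a test tube: a soluble intermediate runs with the product, so even an unproductive reaction can look successful.

My expected product is the pore-forming fragment, and any similarly sized piece of GSDMD would inflate it. If that piece persisted under treatment, I could reject an inhibitor that works.

Mycobacteria-infected THP-1 cells can indeed give two bands at 30–32 kDa, of which only the upper matches the canonical fragment. Two different antibodies recognise both, so changing antibodies is no answer. The protease behind the lower band is unknown, so I cannot predict its response to my drug.

Before raising the dose, I will make a reference from differentiated THP-1 cells, using 100 ng/mL LPS for four hours and then 20 µM nigericin for 30 minutes. I will run it beside my lysates on a long 12% Bis-Tris gel, expose briefly, and judge the inhibitor only by the band level with that reference.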